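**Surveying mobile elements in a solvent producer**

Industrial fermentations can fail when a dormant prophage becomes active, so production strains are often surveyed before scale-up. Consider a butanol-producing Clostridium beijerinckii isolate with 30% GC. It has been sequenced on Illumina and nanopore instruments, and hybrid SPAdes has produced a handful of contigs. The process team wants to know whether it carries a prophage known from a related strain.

Hybrid SPAdes builds on a short-read graph, so AT-rich regions poorly represented there can stay missing despite ample long reads. Assemble the long reads independently, polish with short reads where needed, and align the two assemblies as nucleotides. Then map raw long reads to the relative's genome. Coverage throughout the prophage indicates presence. Declare it absent only when both the long-read assembly and the reads lack it, ideally with reads joining its flanks. Laboratories differ, and some obtain nearly complete hybrids at this GC, so make the comparison for each strain.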